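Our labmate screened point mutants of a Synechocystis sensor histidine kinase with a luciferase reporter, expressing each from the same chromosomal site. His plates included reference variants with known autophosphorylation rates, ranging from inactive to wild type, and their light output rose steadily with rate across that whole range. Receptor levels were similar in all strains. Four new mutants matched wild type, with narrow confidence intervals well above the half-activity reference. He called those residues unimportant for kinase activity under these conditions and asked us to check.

Accept the four calls and let him write them up. Normal reporter output misleads when residual kinase activity is enough to produce the entire response, because weak and healthy enzymes then look alike. In that situation, the variants have to be purified and their autophosphorylation measured.

His reference variants show that this reporter separates weak enzymes from healthy ones. Output follows the known rate all the way to wild type, on the same plates and at similar receptor levels. A mutant that had lost half its activity would have read near the half-activity reference, and his four are clearly above it. Purifying them is unnecessary for the claim he is making.

He should finish the ordinary analysis by reporting each mutant's output relative to wild type, with its confidence interval. The reference curve and abundance data belong beside those values, so that readers can see what supports the interpretation. He should also keep the words "under these conditions," since the calibration applies to this expression level and these growth conditions.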